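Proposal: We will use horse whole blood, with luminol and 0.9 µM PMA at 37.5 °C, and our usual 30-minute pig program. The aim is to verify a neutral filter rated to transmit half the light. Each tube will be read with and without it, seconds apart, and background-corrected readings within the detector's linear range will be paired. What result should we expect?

Review: A schedule carried over from another species caught my eye, because stopping early makes slow responders seem weak. Aged rat brain slices, for instance, can show a deficit in synaptic weakening that fades a few hours later. Horse blood under these conditions peaks at about 50–60 minutes, so a study of burst capacity would need at least 90.

That error matters only if the answer depends on how large the response eventually becomes. Yours is a ratio between two nearly simultaneous views of one tube, and a filter passes the same fraction of a rising glow as of a peak. Expect the light to be climbing when you stop, and the ratio to be about 0.5 if the rating is right. Run the 30-minute program as written.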